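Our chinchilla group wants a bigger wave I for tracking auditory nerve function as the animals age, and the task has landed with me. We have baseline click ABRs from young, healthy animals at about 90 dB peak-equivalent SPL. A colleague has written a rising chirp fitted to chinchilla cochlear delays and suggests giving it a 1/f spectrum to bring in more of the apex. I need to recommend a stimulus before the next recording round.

The 1/f part worries me most. Wave I leans on the base, and a loud chirp can shrink basal output, probably because low-frequency spillover no longer coincides with the local drive. In people, pink stimuli appear to magnify that cost with no extra percentage gain apically, so even the later wave V benefits less. Correct delays would not remove the problem. The human evidence is slim, and I must test whether chinchillas follow it.

I will start from white and pilot both spectra, giving every chirp a click with the same energy and magnitude spectrum. I will record each in quiet and with matching highpass noise at octave cutoffs across the stimulus range. Subtracting consecutive recordings will separate the cochlear regions. Within each region I will align the traces, integrate absolute amplitude around the chinchilla's wave I, and bootstrap 100 × (chirp − click)/click over animals.

Values below zero at the base would show a cost that retiming click data would have hidden. If that cancels the gain, I will keep the click.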